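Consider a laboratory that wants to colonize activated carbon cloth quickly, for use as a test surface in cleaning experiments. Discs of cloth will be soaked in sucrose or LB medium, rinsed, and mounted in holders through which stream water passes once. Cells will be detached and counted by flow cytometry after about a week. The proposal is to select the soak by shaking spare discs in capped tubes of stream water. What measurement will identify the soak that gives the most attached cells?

Start with what a capped tube measures. It contains a fixed stock of each element, and growth can go no further than the scarcest allows. Sucrose adds carbon without nitrogen or phosphorus, whereas LB adds all three. In mineral-poor water, a low sucrose count can therefore reflect the tube's mineral stock.

A holder has no such fixed inventory, as water, solutes and bacteria continually enter and leave. The tube ranking therefore need not hold there. It can even reverse: on granular carbon under once-through groundwater flow, sucrose briefly yields about five times LB's biofilm, around day eight, despite losing in flasks. Nobody has established that mineral delivery causes this, so the result for cloth has to be measured rather than calculated.

It follows that the comparison must use the holders at their working flow. Run replicates of unloaded cloth, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Count attached cells per dry gram, and effluent cells, on days four and eight. Adopt sucrose if it wins alone, add nutrients if it needs them to win, and otherwise adopt LB.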